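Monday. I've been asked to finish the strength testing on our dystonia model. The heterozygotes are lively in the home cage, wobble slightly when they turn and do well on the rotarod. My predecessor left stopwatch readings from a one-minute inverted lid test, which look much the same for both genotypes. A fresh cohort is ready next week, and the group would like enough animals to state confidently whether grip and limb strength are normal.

Above all, I need to get these mice onto a single thin rod, where they have to pull their hindquarters up and go somewhere. A lid lets a feeble mouse sit out the minute with its back feet hooked and its tail coiled round a wire. Even animals that race about on the floor may do this. More stopwatch readings would only sharpen my estimate of a number that can miss a big deficit.

I have no time for a pilot, so I'll book both tests. For the lid, I'll aim the camera to catch feet and tail, then compare genotypes on latency, time in motion, hooking and wrapping. That compensation has only been described qualitatively, in one line, so I want to see whether ours do it.

For the rod, I need about 90 cm of 3 mm metal, too slim to walk along, held between two posts with padding roughly 60 cm below. I'll let each mouse grip, take my hand away and time the fall, stopping at 60 seconds. Everyone gets three trials. My sheet needs columns for hind paws raised, travel and post reached. Getting to a post counts as success, or my quickest escapers would look like my weakest mice.

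I'll keep the trials apart in the analysis, since wild types may pick up the knack after the first while mutants stay put. Welch's test will handle unequal spread. If lots succeed, I'll censor those runs at 60 seconds and compare time-to-fall curves instead.

Before believing anything, I'll check that most controls cope once practised, and that short times go with visible struggling, such as dangling by the forelimbs. Beam foot slips would make a good second opinion. The rotarod scores don't clear these animals.

If they fail the rod, I can't blame muscle force alone, because it takes coordination and trunk control too. Meanwhile, I'll tell the group that lid times look alike, that holding tactics or the cutoff could mask weakness, and that strength is still an open question.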